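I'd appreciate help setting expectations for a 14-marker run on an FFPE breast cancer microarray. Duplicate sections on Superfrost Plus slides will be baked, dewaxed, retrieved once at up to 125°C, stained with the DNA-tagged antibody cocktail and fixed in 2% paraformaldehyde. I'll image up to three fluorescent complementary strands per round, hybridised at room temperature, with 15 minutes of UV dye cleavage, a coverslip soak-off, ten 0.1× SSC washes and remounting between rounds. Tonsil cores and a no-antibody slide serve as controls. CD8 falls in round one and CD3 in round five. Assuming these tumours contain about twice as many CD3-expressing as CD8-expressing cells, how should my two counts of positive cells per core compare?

Let's ask what cyclic staining needs from the tissue. It works best on cohesive, cellular sections such as tonsil, which stay attached through repeated handling. Small breast cores contain fat and collagen and can lift after hot retrieval, and CD3 faces four more coverslip removals than CD8. We would need to lose half the T cells to bring the counts level. On baked, charged, post-fixed slides, we would roughly expect losses of a few to fifteen percent in most tumour cores, with occasional obvious failures. Comparing nuclear images between rounds will identify those.

We also need the CD3 tag to survive until round five. The antibodies are fixed in place, and low-salt washes weaken DNA pairing without breaking the covalent attachment. The near-UV light normally used for dye cleavage is barely absorbed by DNA. Some dimming is possible, but CD3 is abundant, so it would take a large decline to turn many cells negative. The tonsil cores would show that.

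We should therefore expect about twice as many CD3-positive as CD8-positive cells per core, perhaps slightly fewer in raw counts, with nearly all CD8 cells also CD3 positive. We should count both markers only in tissue still present in round five.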